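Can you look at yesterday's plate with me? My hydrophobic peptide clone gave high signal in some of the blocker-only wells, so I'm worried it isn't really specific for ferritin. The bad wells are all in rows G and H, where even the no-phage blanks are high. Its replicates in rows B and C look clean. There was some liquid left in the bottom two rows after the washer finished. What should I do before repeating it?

This looks like a washing problem in rows G and H. The no-phage blanks there are high too, which your peptide can't have caused, and the leftover liquid would have carried unbound conjugate into the substrate step. Rows B and C are the ones to believe, and if their ferritin wells are well above blocker alone, the clone looks fine so far.

Before repeating, I'd do the following:

1. Test the washer on a spare plate of the same type. Check that all rows fill evenly and empty completely. If G and H stay wet, partly blocked aspiration pins are the likeliest cause.
2. Clear those pins with the manufacturer's cleaning wire, flush with warm deionized water, then prime and retest. Dried buffer salts are a common culprit.
3. If liquid remains, check that the plate sits flat, the manifold is level and the aspiration height suits the plate. Then check the tubing and waste bottle seal for vacuum leaks.
4. If it still misbehaves, wash by hand five or six times with 300 µL of PBS containing 0.05% Tween 20, tapping the plate out on clean towels.

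For yesterday's data, exclude both rows entirely, including any wells that look reasonable, and note why.

Repeat with the same phage prep and dilution. Put ferritin and blocker-only wells side by side, spread replicates between the top and bottom of the plate, and include a no-phage blank in every row. Add helper phage at a similar titer and some wells coated with an unrelated protein, which will test specificity better than blocker alone. Look for leftover liquid before adding substrate.

I'd only worry about hydrophobicity if the clone binds the control surfaces while neighboring blanks and helper wells stay low. In that case, titrate the phage down, raise Tween to 0.1% and try another blocker. Rinsing the washer with water after each use should help keep the pins clear.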